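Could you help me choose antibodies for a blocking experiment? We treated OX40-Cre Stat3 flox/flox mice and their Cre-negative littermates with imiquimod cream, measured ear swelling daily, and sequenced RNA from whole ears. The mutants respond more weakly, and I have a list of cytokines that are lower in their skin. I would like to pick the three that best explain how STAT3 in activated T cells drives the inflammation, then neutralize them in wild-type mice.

First establish which cells produced that list. OX40-Cre also recombines extensively in healthy epidermis and hair follicles, so treat your mutants as lacking STAT3 in both T cells and keratinocytes. Either loss could lower these cytokines, and littermates cannot separate the two.

Transplant Cre-positive marrow, carrying either floxed or wild-type Stat3, into irradiated, congenically marked, Cre-negative hosts. Wait eight to twelve weeks, confirm chimerism, and repeat the treatment and sequencing. Choose your antibodies from the cytokines that still differ by donor genotype, because those differences arise with the epidermal gene intact.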